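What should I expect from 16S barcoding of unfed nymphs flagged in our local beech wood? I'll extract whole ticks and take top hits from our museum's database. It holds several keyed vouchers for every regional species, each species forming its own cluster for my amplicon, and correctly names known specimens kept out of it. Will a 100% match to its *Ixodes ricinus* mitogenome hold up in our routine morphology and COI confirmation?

Host blood is the usual worry with whole ticks, but yours are unfed.

Top hits do rely on other people's labels, and go wrong when a record is misnamed, especially if the true species is missing. That is how *I. acuminatus* can come back as *I. ricinus*, through a perfect 16S match to mitogenome JN248424.2.

Such a record gives itself away by lying apart from independently identified members of its supposed species. Yours all cluster properly over the very region that you'll read, and the alternatives are represented. These are the conditions under which matching works. Expect *I. ricinus* to be confirmed, and use the top hits as planned.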